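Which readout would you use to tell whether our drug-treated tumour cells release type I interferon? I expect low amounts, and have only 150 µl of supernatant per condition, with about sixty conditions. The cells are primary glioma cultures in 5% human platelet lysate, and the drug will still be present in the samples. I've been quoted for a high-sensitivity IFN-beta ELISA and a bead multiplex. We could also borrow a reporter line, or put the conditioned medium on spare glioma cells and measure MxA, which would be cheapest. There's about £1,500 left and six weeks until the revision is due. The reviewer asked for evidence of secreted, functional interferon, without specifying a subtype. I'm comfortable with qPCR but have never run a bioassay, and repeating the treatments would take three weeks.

I'd put the conditioned medium on responder cells grown in FBS and measure MxA by qPCR, with and without type I interferon receptor blockade. That shows secreted, functional interferon of any subtype, usually detects a few IU/ml, and uses a method you know. The ELISA and multiplex only measure protein, and the beads may well miss low amounts.

The catch is that platelet lysate can itself switch on interferon signalling in glioma cells. Your spare cells may already have raised MxA, and your vehicle supernatants may contain interferon, hiding a small drug effect. Diluting to 2.5% may not help. Cultures may differ, so split some into 10% FBS without heparin today. After two or three passages (a starting guess), compare untreated IFN-beta and MxA mRNA in both media, normalising both to FBS.

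Spend the first week on a pilot without your precious samples. Use A549 cells or fibroblasts grown in FBS, with 0.1 to 1,000 IU/ml IFN-beta at the samples' final lysate concentration. Include FBS medium alone, unconditioned lysate medium with any heparin you use, drug alone at the carryover concentration, and drug plus a low interferon dose. These reveal lysate background and whether the drug induces or suppresses MxA. The drug-alone control is essential, because interferon induced in the responders would also be blocked by the antibody.

For the real run, seed about 15,000 cells per well in 96-well plates the day before. Add 50 µl of supernatant to 50 µl of FBS medium and harvest at six hours, with a standard curve and unconditioned lysate medium on each plate. Screen all sixty once, then use the remaining 100 µl from the key conditions and their vehicles for a paired test with blocking anti-IFNAR2 or isotype control, added an hour beforehand at around 5 to 10 µg/ml. Confirm in the pilot that this blocks your standard. Aliquot the supernatants at first thaw and keep them at minus 80°C.

The budget should cover the antibody, standard and qPCR, but price the RNA preparation first, as direct lysis may be cheaper than columns. If the reporter line is available now and matches that sensitivity in the pilot, it would make screening sixty samples easier. If the drug interferes, remove it with small desalting spin columns and check recovery of spiked interferon. Keep the ELISA as a fallback for key samples.

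I'd also repeat the key treatments in the FBS cultures, with a drug washout before collection. Start by the end of week two to leave a week for the assay. If both media give equally low baselines and similar responses, staying in lysate is fine.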